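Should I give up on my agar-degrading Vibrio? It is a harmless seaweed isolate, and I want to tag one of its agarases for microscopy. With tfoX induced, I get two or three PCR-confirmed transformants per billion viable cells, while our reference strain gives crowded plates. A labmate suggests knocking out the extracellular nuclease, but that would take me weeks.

Transformant counts depend on two regulators, TfoX and QstR, and inducing the first does not guarantee enough of the second. Protecting DNA from the nuclease cannot supply missing uptake machinery.

Before attempting the knockout, clone qstR behind tfoX in the same inducible operon. Compare this with tfoX alone and empty vector, using equal DNA and scoring resistant colonies per viable cell. Rare, verified transformants make yours a good candidate. A hundredfold gain is possible, although the evidence is thin, so let your own comparison decide.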